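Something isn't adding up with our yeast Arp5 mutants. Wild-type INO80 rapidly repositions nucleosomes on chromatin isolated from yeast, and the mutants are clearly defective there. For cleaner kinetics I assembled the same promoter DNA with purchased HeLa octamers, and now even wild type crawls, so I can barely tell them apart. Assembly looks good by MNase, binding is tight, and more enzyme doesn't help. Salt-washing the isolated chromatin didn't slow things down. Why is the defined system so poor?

My best bet is the histones, since you changed from yeast to human octamers when you cleaned up the system. Yeast INO80 can slide yeast nucleosomes tens of times faster than Xenopus ones, probably because it reaches its activated state more readily, and human histones are nearly identical to Xenopus. Extra enzyme not helping points to a slow step after binding, and the salt wash argues against a loosely bound cofactor.

1. Test histone species first, since the effect may differ on your promoter. Assemble recombinant yeast and recombinant human octamers on the same DNA, alongside your HeLa material. Use yeast H2A, H2B and H3 together, because the dimer and H3 both contribute. Xenopus H4 can replace yeast H4, which is hard to make in quantity. If only yeast is fast, switch to it. If both recombinant versions are fast, blame the HeLa prep, whether its modifications or contaminating H1. Yeast octamers are more fragile, so assemble them fresh and check for hexasomes on a native gel.

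2. The nucleosomes may have nowhere to go. INO80 slides slowly with less than about 50 to 60 bp of flanking DNA, and a good MNase ladder doesn't exclude crowding or starting positions already near the endpoint. Lower the octamer to DNA ratio, or use an end-positioned mononucleosome with an 80 bp linker. If HeLa nucleosomes speed up there, layout contributes, but still compare with yeast, because longer linkers help even with mismatched histones.

3. Native chromatin may supply H2A.Z or modifications, both of which survive salt washing. This becomes the favorite if recombinant yeast nucleosomes are also slow despite adequate linker. Try Htz1-containing octamers, then histones purified from yeast.

One experiment covers most of this: put the three octamers on the 80 bp linker substrate and follow sliding by native gel from 15 seconds to an hour. Start with 10 to 20 nM nucleosome, saturating INO80 and 1 mM Mg-ATP at 30°C, with isolated chromatin in the same buffer as a positive control. Yeast nucleosomes may finish by the first sample, so to measure rates, drop to 10°C or about 80 µM ATP for all substrates.

Once wild type is fast, retest the mutants and measure ATPase activity alongside, since Arp5 defects can uncouple hydrolysis from sliding. Meanwhile, restriction site accessibility on the salt-washed chromatin can give you usable rates for comparing them.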